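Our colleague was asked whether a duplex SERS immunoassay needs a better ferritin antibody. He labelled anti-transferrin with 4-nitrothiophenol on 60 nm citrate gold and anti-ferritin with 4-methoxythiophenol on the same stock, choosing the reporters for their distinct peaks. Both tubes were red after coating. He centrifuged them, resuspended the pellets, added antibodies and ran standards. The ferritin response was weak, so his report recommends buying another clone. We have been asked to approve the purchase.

Calibration signals like these are produced by tags that survive preparation and then bind their target. A weak response can therefore reflect missing particles as easily as poor binding, and here the reporter makes missing particles likely.

Thiol coating strips away citrate and some of the negative charge that keeps gold dispersed. How much charge remains follows the substituent's Hammett constant, σp, rather than its polarity. Nitro withdraws electrons (0.78) and preserves charge well. Methoxy donates them (−0.27) and falls below the approximate failure boundary of −0.2. Such a batch can look healthy and then lose most of its gold in the centrifuge. The purchase should wait until he has done the following.

1. He should rank reporters by σp and choose distinguishable bands from the top. Cyano (0.66, 2225 cm⁻¹) complements nitro (1336 cm⁻¹). Hydroxy and amino would be worse than methoxy.
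2. He should prepare fresh 1 mL portions of 2.6 × 10¹⁰ particles in 2 mM borate, pH 8.5, for nitro, cyano, methoxy and an uncoated control.
3. Each coated portion should receive 2 µL of 2 mM reporter in acetonitrile, with dithiobis(succinimidyl propionate) if coupling is covalent.
4. All tubes should be vortexed, rotated for five minutes at room temperature, pelleted for ten minutes at roughly 5,500 rpm depending on the rotor, and redispersed in 1 mL of 2 mM borate.
5. He should then reject any batch showing violet colour, black sediment or lower absorbance near 539 nm than the control. Zeta potential should stay close to the control's, around −50 mV. Sizing and electron microscopy cannot substitute, since one misses sediment and the other introduces drying aggregates.

The boundary is based on limited evidence and may vary with dose, pH and diameter, which is why the methoxy tube is worth including. He can then repeat the standards with the existing ferritin antibody on cyano tags. The antibody becomes a fair suspect if the response stays weak on a stable tag.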